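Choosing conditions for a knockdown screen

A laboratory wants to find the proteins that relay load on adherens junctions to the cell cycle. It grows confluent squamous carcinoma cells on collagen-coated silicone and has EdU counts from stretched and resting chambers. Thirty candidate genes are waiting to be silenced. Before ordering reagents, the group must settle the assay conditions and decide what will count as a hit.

Inhibit focal adhesion kinase (FAK) in both stretched and resting chambers, from two hours before stretch until fixation. Pulling the silicone also loads matrix adhesions, and the resulting FAK activity can promote growth enough to conceal a junctional brake. This can happen in sheets with hardly any visible focal adhesions. An untreated screen may therefore offer no response for a knockdown to abolish.

Pilot four groups: vehicle, inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA. Begin at 10 µM PF-573228, then find the lowest dose that prevents the stretch-induced rise in phospho-FAK Tyr925 while cells stay attached and cycling. Hold 20% uniaxial stretch for eight hours, with 10 µM EdU during the final two.

Calculate R, the stretched EdU-positive fraction divided by the matched resting fraction, and compare log R over at least four experiments. Proceed if the inhibitor brings R below one and α-catenin depletion returns it toward one. A hit is a knockdown that does likewise under the inhibitor.

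Findings differ between laboratories, so verify the direction in your line, and confirm it with a second means of blocking FAK before scaling up.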